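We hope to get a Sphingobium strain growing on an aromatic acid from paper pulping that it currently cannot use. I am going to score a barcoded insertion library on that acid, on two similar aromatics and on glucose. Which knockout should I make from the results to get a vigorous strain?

Most people delete only the winner, but against a nongrowing pool even a weak grower can win enormously. Test that deletion beside the wild type. If it grows poorly, revisit regulators with small positive scores on your acid. One strongly enriched on a similar aromatic but not glucose, with catabolic neighbors, is worth deleting too, even if its deletion fails alone. Such pairing works for one Ralstonia strain on glutarate, but is not established for aromatics. Compare the double with both singles and the parent before dropping either gene.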